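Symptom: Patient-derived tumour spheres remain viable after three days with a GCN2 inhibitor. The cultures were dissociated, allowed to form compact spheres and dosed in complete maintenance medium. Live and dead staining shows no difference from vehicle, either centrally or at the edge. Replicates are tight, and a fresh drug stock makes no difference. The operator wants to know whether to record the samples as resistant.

Possible cause: Maintenance medium often contains Y-27632, which can prevent the core death that follows GCN2 inhibition. Every replicate shares this bias. Support for the effect is limited and labs' experiences differ, so verify it locally.

Action: Read the recipe. If Y-27632 is present, record sensitivity as undetermined and proceed as follows.

1. Wash formed spheres and assign each patient four arms: vehicle, drug, vehicle plus Y-27632, and drug plus Y-27632. Keep nutrients unchanged, because compact cores need no extra starvation.
2. Confirm that washout alone preserves viability, size and compaction.
3. Stain after 72 hours. For core and rim, subtract area × mean background from the dead stain's integrated density.
4. Compare each drug arm with its vehicle. Killing only without the supplement indicates masking. Confirm apoptosis with cleaved caspase-3.

If still negative: Check TP53, whose function appears necessary, and run a responsive wild-type control. Verify that the inhibitor prevents ATF4 induction during starvation. Keep glutamine restriction exploratory, since inhibition may either increase or reduce death there.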